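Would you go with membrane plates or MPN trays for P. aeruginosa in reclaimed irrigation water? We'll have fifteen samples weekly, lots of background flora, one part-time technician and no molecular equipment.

I'd go with MPN trays, using Pseudalert in Quanti-Tray/2000. They take a few minutes per sample, are read under UV after 24 to 28 hours at 38°C, and spare your technician overgrown membranes and routine confirmations.

Reclaimed water can give false positives, so check them during the first month. Streak about thirty positive wells from different samples onto cetrimide agar, then test oxidase, pigment and growth at 42°C. Run neat and 1:10 samples until you know the range, and use thiosulfate bottles if the water is chlorinated. Set up on a day when someone can read them the next.

Membranes are better if the sealer and reagents exceed your budget, or your permit requires them. In that case, use RAPID'P. aeruginosa agar at 41.5°C with two or three volumes per sample. Restreak blue, green and brown colonies on the same agar and count those that regrow in these colours, since most false positives fail without the membrane. Check some early isolates as above. The fallback is mPA-C, which is harder to read and needs conventional confirmation.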